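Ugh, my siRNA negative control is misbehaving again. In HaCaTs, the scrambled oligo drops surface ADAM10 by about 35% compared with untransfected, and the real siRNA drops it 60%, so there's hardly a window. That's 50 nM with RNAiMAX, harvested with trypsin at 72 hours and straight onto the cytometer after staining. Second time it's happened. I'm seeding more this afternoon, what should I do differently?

Drop to 10 nM siRNA today. My best bet is that 50 nM plus lipid is stressing the cells or causing off-target effects, and RNAiMAX usually works well at much lower doses.

In a 24-well plate, set up untransfected, lipid-only, and both oligos at 5, 10 and 50 nM, with 1 µL RNAiMAX per transfected well. Add a different non-targeting oligo if you have one. Aim for 30 to 40% confluence at transfection, change the medium the next morning, and read at 48 and 72 hours.

If lipid alone lowers ADAM10, halve the RNAiMAX. If only the scrambled oligo does, use the lowest effective dose or replace it. Also check confluence and forward scatter at harvest, since HaCaTs change with density and the untransfected wells may have outgrown the rest. A second, sparser untransfected well will test that.

Trypsin could add to the problem by clipping surface protein, especially if wells lift at different rates. Pretreat with EDTA in PBS for 5 to 10 minutes, then use Accutase for the same time in every well, and stain cold with a viability dye.

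Calculate knockdown against the non-targeting control, which currently puts it at about 38%. If it stays there once the control behaves, try two other ADAM10 siRNAs and check mRNA at 48 hours.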